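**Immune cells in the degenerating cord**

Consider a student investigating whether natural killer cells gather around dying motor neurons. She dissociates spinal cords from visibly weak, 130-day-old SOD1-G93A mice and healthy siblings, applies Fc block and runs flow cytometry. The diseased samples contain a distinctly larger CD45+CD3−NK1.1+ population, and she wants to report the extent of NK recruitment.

Such data can arise because microglia and CD45-high F4/80+ myeloid cells become NK1.1-positive. Microglial Klrb1c upregulation suggests genuine expression, which blocking cannot remove. The entire rise could therefore occur without additional NK or other innate lymphoid cells.

Establish lineage first. Restain, set aside CX3CR1+ microglia and macrophages and any remaining F4/80+ cells, and count CD45-high CD3−NK1.1+NKp46+CD49b+ cells. Claim accumulation only if the increase persists and NKp46 staining in sections agrees. Laboratories report differing results, so check your own population by backgating onto CD45 versus CX3CR1.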